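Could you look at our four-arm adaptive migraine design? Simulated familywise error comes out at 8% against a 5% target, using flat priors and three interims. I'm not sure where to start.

Most likely your success threshold is too lenient for the number of chances to win. Assuming three treatments and a control, four analyses give up to twelve chances, and flat priors do nothing to offset that. First check that the 8% comes from at least 1,000 trials, since a few hundred could produce it by luck.

Then simulate 10,000 trials with all arms equal, allowing only the final analysis. If the error is still above 5%, the threshold isn't covering the three comparisons, which need a posterior probability of about 0.98 for one-sided 5%. If it's fine, restore early success stopping, then arm dropping and any adaptive randomisation, and see where it rises. As a code check, one comparison at one look with a 0.975 threshold should give about 2.5%.

For the fix, I'd require about 0.999 at interims and start at 0.985 for the final analysis, adjusting until the error is just under 5%. If adaptive randomisation contributes, fix the control allocation or use equal allocation. If the rise comes from dropping arms by expected loss, the rule is probably freezing lucky early estimates in arms that can still win. In that case, hold the total fixed and enlarge the first stage until the error meets target, then tune early stopping. Confirm with 100,000 fresh trials across plausible placebo responses, including scenarios where only some arms work, and with futility stopping off if the committee can overrule it.

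Finally, recheck power. If it falls too far, make the interims futility-only or increase the sample size. Standard multi-arm boundaries from R's MAMS package are a dependable fallback.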